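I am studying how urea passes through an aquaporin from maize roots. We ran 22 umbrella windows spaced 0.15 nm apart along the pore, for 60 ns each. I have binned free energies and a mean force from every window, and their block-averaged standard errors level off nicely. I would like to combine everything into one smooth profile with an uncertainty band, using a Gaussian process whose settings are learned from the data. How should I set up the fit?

The choice that matters most is to learn the noise along with the kernel, however good your standard errors are. Residuals also include kernel mismatch, numerical error and unmodeled correlations. If you allow only sampling error, the length scale can collapse to chase the rest, spoiling the profile. Longer runs shrink your standard errors but leave the mismatch.

1. Stack the histogram free energies and the slopes given by your mean forces into y. Build their joint covariance K from k = w² exp[−(x−x′)²/(2ℓ²)] and its derivatives.
2. Form C = K + blockdiag(σf²I, σd²I), adding tiny jitter. One unknown σf serves all histogram values, and one unknown σd serves all forces.
3. Give ln ℓ, ln w, ln σf and ln σd broad normal priors scaled to your spacing, energies and forces. Allow noise well above the block errors.
4. Remove each window's arbitrary offset with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Here H marks each histogram value's window and has zero rows for forces.
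5. Add the log priors to the leave-one-out score ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].
6. Explore this target with the No-U-Turn sampler, using four dispersed chains, 500 warmup steps and 1,000 draws. Require R̂ below 1.01 and effective sample sizes above 200. This should take minutes.
7. Average the predicted profiles. For the band, add the covariance of the conditional means to the average conditional covariance.

Afterward, look for multiple modes or a length scale far below 0.15 nm. Noise exceeding your block errors is expected. Confirm that dropping windows and shortening trajectories widens the band, and compare with weighted histogram analysis where sampling is good.

These checks matter because the evidence for this approach is narrow, and fixed noise may suffice when the kernel fits well. The band may still be too tight, and sparse windows let a zero prior mean pull barriers downward.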